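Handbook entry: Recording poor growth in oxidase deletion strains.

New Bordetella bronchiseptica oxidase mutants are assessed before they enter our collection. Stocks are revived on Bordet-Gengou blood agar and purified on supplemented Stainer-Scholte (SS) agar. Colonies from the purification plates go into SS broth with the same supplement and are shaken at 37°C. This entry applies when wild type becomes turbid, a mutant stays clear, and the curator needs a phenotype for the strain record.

A clear tube can mislead when cells go directly from blood agar into defined broth, as happens with the strain retaining only Cta1. Our inocula have already grown on SS agar with the broth's supplement, so that abrupt change of medium is absent. Assess the defect in the ordinary way, without adding a passage.

1. Repeat with at least three separate colonies from each purification plate, because a single tube may reflect a poor pick.
2. Match starting densities and run wild type in the same batch of broth, so that inoculum size and medium quality cannot explain a difference.
3. Keep flask size, volume and shaking speed constant, since respiratory mutants may be sensitive to aeration.
4. Measure OD600 and viable counts on SS agar over time, because turbidity cannot distinguish arrested cells from dead ones.
5. If the mutant again fails while wild type grows, record a growth defect in SS broth under these conditions. Complement the deletion before assigning the defect to a particular gene, since an unrelated mutation could be responsible.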